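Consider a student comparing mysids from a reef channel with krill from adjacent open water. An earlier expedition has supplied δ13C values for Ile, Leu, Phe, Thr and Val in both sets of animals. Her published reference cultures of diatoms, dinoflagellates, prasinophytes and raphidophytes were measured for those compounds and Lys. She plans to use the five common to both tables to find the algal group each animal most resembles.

Restricting an analysis to common columns causes trouble when it removes isoleucine, because diatoms and prasinophytes then overlap. Here Ile appears in both tables. The absent compound is Lys, without which these four groups remain separable, so her plan is sound.

For every culture and animal, she subtracts the mean of its five values from each value. She drops one redundant centred column, fits a linear discriminant model to the cultures, and records its cross-validated performance as usual. She then assigns the animals, confirming that each lies reasonably near its source cluster.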